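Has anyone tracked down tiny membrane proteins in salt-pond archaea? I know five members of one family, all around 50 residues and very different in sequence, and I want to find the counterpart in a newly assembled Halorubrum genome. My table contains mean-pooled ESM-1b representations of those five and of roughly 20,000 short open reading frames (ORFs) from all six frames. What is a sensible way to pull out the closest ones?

**Accepted answer:** Start with `cdist(queries, orfs, metric="cityblock")` from SciPy on the untouched embeddings, and sort each row in increasing order. That sums the absolute coordinate differences, giving Manhattan distance. Euclidean is the other good starting point.

Most people would reach for cosine, but with so many competing ORFs it can lose a distant relative whichever query you use, possibly because it ignores how long the vectors are. A blank cosine result would tell you very little. Skip unit normalization as well, since it makes Euclidean and cosine rankings identical.

The recommendation comes from limited work on bacterial microcins, and findings elsewhere are inconsistent, so your own family should settle the matter. Drop your five proteins into the full 20,000, query with each, discard its self-hit, and see whether relatives land in the top five. Compare metrics this way and keep the best. A toy set of a few hundred can mask the difference.

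Then examine ORFs that several queries rank first or second, well clear of the remainder, and check for your family's membrane-spanning segment.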